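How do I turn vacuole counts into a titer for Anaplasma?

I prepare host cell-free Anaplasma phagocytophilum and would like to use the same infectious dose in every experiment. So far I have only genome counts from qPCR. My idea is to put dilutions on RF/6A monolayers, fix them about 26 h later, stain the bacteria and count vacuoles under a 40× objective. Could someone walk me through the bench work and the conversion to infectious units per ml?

Best answer: Add chloramphenicol at 16 h, or your titer could come out roughly fourfold too low.

These vacuoles do not fuse, so each represents one infectious unit until it empties. In RF/6A cells, they start releasing bacteria at about 18 h. By 26 h, many original vacuoles are gone and small secondary ones have appeared nearby. Release requires bacterial protein synthesis, so chloramphenicol keeps the originals full and in place. Multiplying untreated counts by four is no substitute, because the loss is not a fixed fraction.

1. Use the inoculum immediately. It loses about half its infectivity in an hour in medium at 37°C, a loss that qPCR cannot see.
2. Add duplicate twofold dilution series to confluent cells at time zero. Centrifuge at 1,000 × g for 3 min and incubate for 1 h.
3. Wash twice with warm buffer, add antibiotic-free medium, and incubate at 37°C with 5% CO₂.
4. **At 16 h, bring every well to 105 µM (34 µg/ml) chloramphenicol and leave it on.**
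5. At 24 to 26 h, fix in ice-cold methanol for 10 min.
6. Count vacuoles positive for both DAPI and the surface protein P44. Average four fields per dilution, using wells with fewer than 50 vacuoles per 40× field.

Infectious units/ml = mean vacuoles per field × (well area ÷ field area) × fold dilution ÷ inoculum volume in ml.

Counts should halve with each dilution. In parallel paraformaldehyde-fixed wells, outline vacuoles with vimentin staining and confirm that they are full, perinuclear and negative for the late marker APH_0032. Empty, marker-positive vacuoles at the surface or clusters of single-bacterium vacuoles suggest a late or failed block.

The timing rests on one strain in RF/6A cells. For another strain or host, transfer hourly supernatants onto fresh cells to find when release starts, and add the drug about two hours earlier.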